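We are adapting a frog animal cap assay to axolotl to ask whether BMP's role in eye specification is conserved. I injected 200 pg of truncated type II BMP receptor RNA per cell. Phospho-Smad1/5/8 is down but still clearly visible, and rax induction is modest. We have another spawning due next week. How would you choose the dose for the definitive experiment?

The usual move is to add RNA until the BMP signal vanishes, but that risks shutting down Activin/Nodal as well. In Xenopus caps, this receptor can strongly suppress Smad2 while BMP blockade remains incomplete, and the combined inhibition drives retinal fate. Better rax induction could thus reflect a second pathway.

Try 0, 25, 50, 100 and 200 pg instead. Blot stage-matched caps for phospho-Smad1/5/8 and phospho-Smad2, using phosphatase inhibitors and ample protein so that control bands are measurable. Normalize each to loading, divide by the control value, and check that total Smads are stable. Stop below the dose where phospho-Smad2 leaves the control range, even if BMP activity persists. You may find no selective dose, which means using another reagent or concluding only about dual inhibition.

Experience differs between labs, so verify all this in axolotl. In particular, compare eye-field genes and retina formation with and without SB431542, an Activin/Nodal inhibitor. The frog benefit may not transfer, as continuous dual blockade can repress eye-field genes in adherent human embryonic stem cells.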